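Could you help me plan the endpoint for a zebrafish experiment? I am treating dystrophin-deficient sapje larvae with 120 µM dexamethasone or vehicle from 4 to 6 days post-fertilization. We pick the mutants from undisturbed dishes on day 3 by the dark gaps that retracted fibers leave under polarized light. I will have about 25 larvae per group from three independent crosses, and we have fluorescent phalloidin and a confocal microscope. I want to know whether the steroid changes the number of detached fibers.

Fix the larvae straight from their treatment dishes on day 6, keeping them at 28.5 °C until collection.

Direct fixation can mislead when steroid-treated muscle is weakened but still attached. Larvae probably swim too little to tear it, and an hour awake at 39 °C is then used to expose the fragility. You selected your mutants by fibers that had already retracted in undisturbed dishes, so ordinary activity supplies enough strain. Heating could damage both groups so badly that a drug effect disappears.

1. Record deaths in each dish, since losing the worst larvae could make a group look healthier.
2. Anesthetize in 0.2 mg/mL tricaine and fix in 4% paraformaldehyde at 4 °C for at least 18 hours.
3. Stain with phalloidin, code the slides, and image the same somites in every larva.
4. Count fibers that have recoiled from somite boundaries, leaving curled stumps and gaps.
5. Compare predefined severity classes between drug and vehicle by chi-square test, or an exact test if counts are sparse. Check that the three crosses agree in direction.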